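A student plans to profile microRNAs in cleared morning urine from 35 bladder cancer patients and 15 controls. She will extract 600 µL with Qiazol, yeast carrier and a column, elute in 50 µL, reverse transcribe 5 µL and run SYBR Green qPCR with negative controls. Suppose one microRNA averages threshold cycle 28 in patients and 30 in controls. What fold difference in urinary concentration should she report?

It helps to follow the microRNA from bladder to plate. It spends hours in warm urine containing ribonucleases, so naked copies are mostly gone before collection, and the survivors are largely inside vesicles or bound to protein. Those are fairly stable through a routine wait and clearing spin. Qiazol then removes their protection while denaturing the nucleases, and the yeast carrier limits losses on tubes and the column. With comparable handling, what reaches reverse transcription should represent the cell-free microRNA in the original sample.

The main question is whether a molecule from a patient has a different chance of being recovered and copied. Patients' urine may contain more protein or blood, and urinary salts and urea vary. However, phase separation and column washing remove most of these, and the carrier evens out recovery at low RNA input. To create the whole result, recovery or reverse transcription would have to be about four times better across the patient group. Scatter between samples is likely, but a systematic bias that large is not, and residual inhibition from blood would tend to shrink this difference. A synthetic spike-in added after Qiazol would check it.

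Every sample also follows the same volumes, with a tenth of the eluate, equivalent to 60 µL of urine, entering reverse transcription. Threshold cycles therefore compare amounts per volume directly. Amplification efficiency changes the estimate only modestly, since 90% efficiency would give 3.6-fold over two cycles. Values of 28 and 30 are normally usable, given clean negative controls and a single melt peak.

She should report an approximately fourfold higher concentration in patients, calculated as 2 raised to the power of (30 − 28), assuming near-doubling per cycle. This is a ratio of geometric means per volume of cleared urine, unadjusted for urine dilution, and it does not by itself identify the tumour as the source.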